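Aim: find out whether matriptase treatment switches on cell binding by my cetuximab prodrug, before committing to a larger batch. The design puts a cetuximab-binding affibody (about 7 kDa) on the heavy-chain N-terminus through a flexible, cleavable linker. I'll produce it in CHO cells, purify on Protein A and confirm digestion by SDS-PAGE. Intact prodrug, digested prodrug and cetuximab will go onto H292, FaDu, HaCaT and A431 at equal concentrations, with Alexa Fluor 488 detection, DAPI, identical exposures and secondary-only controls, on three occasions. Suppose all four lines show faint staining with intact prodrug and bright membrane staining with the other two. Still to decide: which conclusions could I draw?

I am comparing the same protein before and after cleavage, with cetuximab showing what unmasked binding looks like. Could the intact prodrug bind well but simply be detected poorly? The mask would have to block most of the secondary antibody's binding. A 7 kDa domain at the heavy-chain N-terminus is far from the Fc, so that seems unlikely with ordinary anti-human IgG detection. Nor does a bad preparation explain it, since the same material stains brightly once digested.

Could carried-over matriptase make the cells sticky, or digestion create nonspecific binding? That would have to reproduce cetuximab's bright membrane pattern on four EGFR-expressing lines. Release of the existing binding site is much the simpler explanation, particularly with cleavage confirmed on the gel.

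I also wonder about the faint signal. If it exceeds the secondary-only control, it could reflect incomplete masking, a little precleaved material or cleavage by the cells' own proteases. I cannot distinguish those here, but they are evidently too small to erase the contrast.

I would conclude that the affibody strongly suppresses cell binding and that matriptase treatment switches it on, giving cetuximab-like staining on all four lines. The released affibody evidently does not prevent binding at this concentration. That answers the question and supports making the larger batch. I would not yet claim complete masking, fully restored affinity or a numerical fold change, which need a titration, nor tumour-selective activation, since the enzyme was supplied beforehand.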